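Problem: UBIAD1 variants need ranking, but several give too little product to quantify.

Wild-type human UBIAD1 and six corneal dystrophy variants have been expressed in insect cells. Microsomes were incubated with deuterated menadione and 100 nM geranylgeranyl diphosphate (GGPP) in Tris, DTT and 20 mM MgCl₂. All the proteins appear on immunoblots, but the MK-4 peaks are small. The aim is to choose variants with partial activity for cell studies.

Remove the added magnesium before calling any variant inactive. Although customary for UbiA-family enzymes, it suppresses MK-4 formation by human UBIAD1 microsomes and could push a weak variant below detection. With geranyl or farnesyl diphosphate (GPP or FPP), the effect reverses, and product rises up to 30 mM.

1. Prepare 1 mL reactions containing 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM GGPP and 5 µg microsomal protein. Add no divalent metal. Include mock-infected and DTT-free controls, which should give little product.
2. Incubate for three hours at 37 °C. Stop with ethanol, add internal standard, extract with hexane and quantify by LC-MS/MS.
3. Titrate wild type at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Calculate fractional loss as 1 − (rate with added Mg²⁺ / rate without). Repeat for the variants, since a mutation could alter the response.
4. Run the same series with FPP, and separately with GPP if you use it. Rising MK-3 from FPP alongside falling MK-4 argues against general enzyme damage. Supplement only reactions that gain from it.
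5. Rank variants in one shared GGPP buffer, normally without added magnesium, allowing for expression level. Before claiming altered donor preference, compare donors both in a common buffer and at their own optima, stating the magnesium concentrations.
6. For follow-up kinetics, bracket apparent Km values of roughly 30 nM for menadione and 175 nM for GGPP. The latter is extrapolated, so extend well beyond it.

Results differ between laboratories, so confirm both the magnesium response and the expected pH optimum of 8.5–9.0. Recheck after purification or a large increase in donor, because purified enzyme at high GGPP can favor magnesium and neutral pH. Microsomes also retain some magnesium, so any claim of metal independence requires chelation and add-back.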